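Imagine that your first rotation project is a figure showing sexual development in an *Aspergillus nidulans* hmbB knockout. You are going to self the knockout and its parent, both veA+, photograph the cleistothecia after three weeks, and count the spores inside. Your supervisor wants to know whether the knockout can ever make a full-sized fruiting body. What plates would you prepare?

You would probably pour ordinary ones. Taped or not, those give this mutant only barren or tiny, spore-poor cleistothecia, while your control looks perfectly healthy. Yet on deep, unsealed agar, a few reach full size, roughly double the diameter. Their spores are still mostly inviable, so don't mistake size for fertility. For both strains, then, pour 40–45 mL of complete medium per 9 cm dish, leave the colonies free edges, and incubate in darkness at 37 °C with unsealed lids. Then search the colony rim, and score the big ones separately.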